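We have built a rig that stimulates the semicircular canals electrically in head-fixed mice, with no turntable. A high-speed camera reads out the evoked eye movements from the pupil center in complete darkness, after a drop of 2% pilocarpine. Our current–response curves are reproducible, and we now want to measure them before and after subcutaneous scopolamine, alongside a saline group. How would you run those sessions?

I would change the eye preparation first. Once scopolamine reaches the iris, pilocarpine's target is blocked, and the pupil may outgrow what your camera can fit. Apply brimonidine 0.2%/timolol 0.5%, followed by your pilocarpine, so that the dilator also receives less noradrenaline. Do this for the pre-injection curves and the saline group too, or an effect of the drops could pass for one of scopolamine. Dosing is not validated, so rehearse a full dark session under the drug, checking pupil size and wakefulness, and use the least that keeps tracking stable.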